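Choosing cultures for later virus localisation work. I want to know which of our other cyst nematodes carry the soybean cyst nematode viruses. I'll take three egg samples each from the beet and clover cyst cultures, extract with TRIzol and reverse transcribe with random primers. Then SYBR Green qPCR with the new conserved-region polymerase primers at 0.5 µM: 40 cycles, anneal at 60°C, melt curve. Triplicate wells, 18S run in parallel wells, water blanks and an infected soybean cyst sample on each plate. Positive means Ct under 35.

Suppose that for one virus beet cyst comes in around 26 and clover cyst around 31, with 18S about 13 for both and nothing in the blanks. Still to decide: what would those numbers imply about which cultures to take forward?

With near doubling, five cycles corresponds to about 32-fold. Very roughly, Ct 26 represents a few thousand copies per well and Ct 31 about a hundred, both above the range where chance sampling dominates. Primer dimers could mimic the later signal, but clean blanks make that unlikely, and the melt curve will show it.

The abundant 18S might seem liable to exhaust reagents, but it runs in separate wells. Primers at 0.5 µM supply roughly 6 × 10¹² molecules each in 20 µL, against roughly 10¹⁰ to 10¹¹ products at threshold. Ct 13 is readable provided the baseline window ends earlier, so the matching values support comparable input.

Primer mismatches in a divergent clover cyst virus could delay its signal by several cycles. Targeting a conserved region reduces that risk, and mismatches would affect the size of the gap without undoing either detection.

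Provided the melt peaks resemble the infected control, both cultures count as positive for this virus, with beet cyst showing roughly thirtyfold more signal. Beet cyst should go forward first, as the better prospect for localisation. Clover cyst is worth keeping as a second, apparently lower-level carrier in which staining may be harder to detect.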